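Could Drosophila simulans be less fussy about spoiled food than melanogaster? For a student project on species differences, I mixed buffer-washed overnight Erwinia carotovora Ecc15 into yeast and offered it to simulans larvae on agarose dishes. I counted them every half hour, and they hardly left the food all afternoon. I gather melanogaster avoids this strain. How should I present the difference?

Don't claim one yet, because melanogaster also stays put on agarose. Overnight Ecc15 apparently must resume metabolism to repel larvae, and yeast paste alone is insufficient, so the plate is part of your stimulus.

Rest the contaminated patch on LB agar for 30 minutes at room temperature before adding larvae. Test both species on LB and agarose together, with clean yeast controls, counting departures in darkness for at least 2.5 hours. Most melanogaster should leave contaminated food on LB. If simulans then stays, report a difference under those conditions.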